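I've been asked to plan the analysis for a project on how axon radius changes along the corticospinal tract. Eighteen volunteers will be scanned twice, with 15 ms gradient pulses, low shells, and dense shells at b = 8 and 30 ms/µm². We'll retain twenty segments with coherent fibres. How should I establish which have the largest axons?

Extracellular water is the usual objection, but at these high b-values its signal should be negligible.

What bothers me is that I could choose one calculation and judge it entirely against itself. The uncertainty due to that choice would never reach my intervals. In cancer genomics, two standard pipelines can rank the same patients differently for a faintly expressed gene, possibly because there are so few reads to assign.

My segments are those patients. Their ranking could hold across visits yet depend on the estimator, and I might announce thick axons where something else adds signal.

The spherical mean and spherical variance each yield a radius, and one axonal compartment would make the two equal. Repeatability doesn't guarantee that. Nor can I retreat to variance alone: it cancels somas, but simulated glial branches inflate both radii, generally the mean more. Their role in living tissue remains uncertain.

I'll compute both profiles at a segment signal-to-noise ratio near 100, test for offsets, and calculate Lin's concordance for each person. Agreement between estimators should approach agreement between visits. If it falls short, and neither noise simulations nor plausible diffusivities account for that, I'll present both as effective MR radii and won't rank segments by axon size.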